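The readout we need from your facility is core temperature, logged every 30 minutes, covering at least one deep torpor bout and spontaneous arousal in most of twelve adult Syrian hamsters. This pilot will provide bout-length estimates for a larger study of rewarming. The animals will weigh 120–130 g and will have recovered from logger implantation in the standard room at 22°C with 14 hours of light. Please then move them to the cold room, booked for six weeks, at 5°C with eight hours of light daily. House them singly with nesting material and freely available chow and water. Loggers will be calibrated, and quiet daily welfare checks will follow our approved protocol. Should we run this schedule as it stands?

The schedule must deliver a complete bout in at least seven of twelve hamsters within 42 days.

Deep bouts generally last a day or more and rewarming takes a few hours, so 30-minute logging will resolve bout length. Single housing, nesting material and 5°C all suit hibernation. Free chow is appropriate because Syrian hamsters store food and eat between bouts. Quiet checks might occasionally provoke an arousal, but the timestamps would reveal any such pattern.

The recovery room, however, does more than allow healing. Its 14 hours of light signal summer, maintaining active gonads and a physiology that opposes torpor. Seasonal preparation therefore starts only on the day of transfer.

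The deciding issue is what would push these animals into torpor before day 42. Gonadal regression and brown fat growth take weeks. Moreover, torpor saves energy, and a hamster with unlimited chow can meet its heating costs by eating. Free feeding is thus compatible with hibernation but may leave little pressure to begin.

Physiological principles do not supply the length of that delay, which had to be measured experimentally. Freely fed animals in cold and short days typically take two to three months. Gradual food restriction after three weeks of cold tends to bring onset about ten days later in animals of this weight, although that timing has a narrow evidence base.

The schedule should not run as it stands. After three weeks of normal feeding at 5°C, hoards should be cleared and food reduced to 10 g for one day, 5 g the next, and 3 g daily thereafter, with water always available. Onset near day 31 would leave time for a complete bout, and the logger traces will show whether it occurred. Approval must first cover restriction in the cold, with weight-loss and bout-length limits for intervention. The acclimation period should not be shortened, because poorly prepared animals may fail to rewarm.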